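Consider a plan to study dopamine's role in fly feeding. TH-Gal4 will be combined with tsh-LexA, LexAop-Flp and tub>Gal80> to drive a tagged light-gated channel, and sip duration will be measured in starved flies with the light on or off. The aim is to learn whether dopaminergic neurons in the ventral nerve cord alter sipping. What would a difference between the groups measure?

The channel appears wherever Gal4 is active and Gal80 is absent. Call those cells V in the cord and B in the brain. Light reaches both, so the measured change is D = f(V and B), where f is the effect of activating a set of cells. The question concerns f(V). Equating the two requires that B be empty or make no difference, and the genotype guarantees neither.

With Trh-Gal4, B contains a few posterior lateral protocerebral neurons and lateral subesophageal neurons, the latter placed like sugar-responsive cells. That line's longer sips in starved flies are therefore assigned to those groups plus the cord until each is tested alone.

This residual labeling is established for the Trh combination, so B must be determined afresh for TH-Gal4. Image the tag in the brain and cord of several experimental flies, with the full driver and effector-free siblings at identical settings.

If only cord cell bodies appear while the full driver shows clear brain cells, call the line cord-restricted within detection limits. If brain cell bodies appear, assign D to V and B together.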